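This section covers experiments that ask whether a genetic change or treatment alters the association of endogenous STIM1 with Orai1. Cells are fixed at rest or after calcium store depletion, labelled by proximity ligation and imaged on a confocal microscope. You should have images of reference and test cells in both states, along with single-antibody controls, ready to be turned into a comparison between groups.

Store depletion concentrates both proteins in clusters, so spots may swell while their number holds steady. Counting alone can then overlook increased association.

1. Select the primary readout beforehand by comparing count, area and intensity in resting and depleted reference cells. Take the most reproducible separator. Your own check is necessary because counts rise in some labs and not others, for untested reasons.
2. Match processing, amplification time and unsaturated imaging across samples, because technical differences also alter apparent size.
3. Define cells independently of the spots and subtract background. Hold one threshold throughout each experiment, set from single-antibody controls and retaining resting spots, so that areas are comparable.
4. Use Analyze Particles in Fiji with a noise cutoff. Omit watershed, circularity filters and tight size ceilings so that enlarged spots survive intact.
5. Record count, integrated intensity and total area. For cells containing spots, divide total area by count to reveal enlargement.
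6. Compare depletion-induced changes between groups over independent experiments. To guard against artefacts, confirm that area tracks intensity, that modest threshold shifts leave the conclusion standing, and that calcium entry supports it.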